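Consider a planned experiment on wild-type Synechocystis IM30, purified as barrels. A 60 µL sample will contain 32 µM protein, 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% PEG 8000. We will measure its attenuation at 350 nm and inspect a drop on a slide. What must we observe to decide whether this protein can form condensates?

The signal arises when large particles scatter light. Aggregates and droplets both do so, hence only microscopy can classify the product. That product depends on assembly: in this mixture, assembled IM30 aggregates and disassembled IM30 forms spheres. It follows that a negative from barrels cannot settle the question. We therefore need a second sample with 3 M final urea, which largely dissociates barrels while sparing the helical core. Since urea also changes the solvent, we add a third containing assembly-defective IM30* without urea. Image all three at fifteen minutes and decide from that comparison.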